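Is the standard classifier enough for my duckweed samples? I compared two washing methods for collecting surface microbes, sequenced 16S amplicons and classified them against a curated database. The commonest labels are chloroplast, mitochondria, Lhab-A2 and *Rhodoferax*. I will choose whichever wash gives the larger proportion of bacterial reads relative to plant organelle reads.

Yes, it is enough. Reference alignments and labels need rechecking when a conclusion rests on the few bases separating close genera, as when deciding whether Lhab-A2 reads are *Limnohabitans* or *Polaromonas* relatives. Your choice depends only on separating bacteria from organelles, and those reads count as bacterial under either name. Keep the existing classifications. For each sample, divide bacterial reads, excluding organelles, by the sum of bacterial, chloroplast and mitochondrial reads. Compare that fraction across replicates of the two washes, and choose the one that is consistently higher.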